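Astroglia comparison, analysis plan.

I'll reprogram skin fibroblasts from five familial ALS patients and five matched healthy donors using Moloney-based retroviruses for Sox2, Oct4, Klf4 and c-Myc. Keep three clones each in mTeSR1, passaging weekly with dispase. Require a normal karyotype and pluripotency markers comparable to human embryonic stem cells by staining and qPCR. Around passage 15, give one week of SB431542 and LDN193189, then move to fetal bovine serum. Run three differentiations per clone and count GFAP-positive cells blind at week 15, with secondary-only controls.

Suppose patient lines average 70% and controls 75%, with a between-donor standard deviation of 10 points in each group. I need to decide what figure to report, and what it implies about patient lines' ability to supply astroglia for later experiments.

Clones and differentiations are nested within donors, leaving five independent values per group. The standard error of the difference is 10 × √(2/5), or 6.3 points. With eight degrees of freedom, the 95% margin is about 15 points, three times the observed gap.

Retroviral transgenes can remain active and impede differentiation, which pluripotency markers would not reveal. However, Moloney vectors are usually largely silenced by passage 15, both groups share the method, and 70–75% GFAP positivity argues against a major block.

Timing could also hide a difference. Fourteen weeks in serum may let slower lines catch up, and a 10% weekly growth advantage would enrich a population nearly fourfold. The endpoint therefore describes final composition, without establishing equal differentiation speed or cell yield. That limitation matters little for obtaining astroglia by week 15.

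The report should give 70% GFAP-positive cells for patients and 75% for controls (SD 10, five donors each), a difference of −5 points with a 95% confidence interval of about −20 to +10. Patient lines can supply astroglia-enriched cultures for later experiments, with no detectable deficit, although equivalence and normal function are not established.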